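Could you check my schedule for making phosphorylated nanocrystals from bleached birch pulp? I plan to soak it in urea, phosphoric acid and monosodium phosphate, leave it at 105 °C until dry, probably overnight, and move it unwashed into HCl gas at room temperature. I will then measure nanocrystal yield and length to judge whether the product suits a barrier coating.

Give the oven step 72 hours at 105 °C, with the fumes vented. Unwashed cotton from a shortened cure with these reagents blackens almost instantly and irreversibly in room-temperature HCl gas, whereas cotton cured for 72 hours does not. Your birch pulp may carry the same risk. Dryness is a poor signal to stop, because urea decomposes slowly and a dry, white solid can still contain it. Slight surface browning is acceptable. Leave the pulp in for all three days, and book the gas reactor for afterward.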